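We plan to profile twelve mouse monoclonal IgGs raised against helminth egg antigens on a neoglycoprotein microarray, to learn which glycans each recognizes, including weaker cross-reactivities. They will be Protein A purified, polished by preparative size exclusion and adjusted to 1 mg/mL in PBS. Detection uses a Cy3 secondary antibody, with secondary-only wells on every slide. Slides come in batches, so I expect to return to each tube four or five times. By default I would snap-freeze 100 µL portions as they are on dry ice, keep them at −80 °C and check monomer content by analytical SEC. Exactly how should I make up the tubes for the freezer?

Returning to each tube four or five times means that later slide batches would see antibody that has been frozen and thawed more often than earlier ones. Many IgGs tolerate this, and the strong, primary specificities would probably survive. Secondary-only wells cover background from the detection reagent, and contamination is hardly a concern in frozen stocks.

The weak cross-reactivities are more vulnerable. As PBS freezes, protein concentrates at ice surfaces and dibasic sodium phosphate crystallizes, which can lower the pH by several units. Both promote aggregation, to a degree that varies among clones. Glycan binding depends heavily on avidity, and neoglycoprotein spots are multivalent, so a small amount of aggregate can stay bound where monomer would wash off, then recruit extra secondary antibody. That would look like a real cross-reactivity, and the secondary-only wells would be clean. Your preparative SEC comes before this damage, while analytical SEC can miss trace aggregates or lose large ones on the column.

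Single-use portions would equalize the handling but still freeze every antibody once in unprotected PBS. Sucrose or trehalose would protect them, although carrying millimolar sugar into an assay of weak glycan binding is unattractive. Carrier protein would obscure your SEC check. Glycerol at 50% avoids ice altogether at −20 °C, and diluting the stock to a typical 5 µg/mL leaves only 0.5%, which is unlikely to affect binding.

Freezing them as they are carries a real risk of creating some of the weak signals you want to measure. I would mix each freshly polished antibody gently but thoroughly with an equal volume of sterile, high-purity glycerol, giving 0.5 mg/mL, and dispense 100 µL portions into low-binding screw-cap tubes. Keep them liquid at −20 °C in a freezer without automatic defrost, skipping the dry ice and the −80 °C storage, and withdraw what each batch needs.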